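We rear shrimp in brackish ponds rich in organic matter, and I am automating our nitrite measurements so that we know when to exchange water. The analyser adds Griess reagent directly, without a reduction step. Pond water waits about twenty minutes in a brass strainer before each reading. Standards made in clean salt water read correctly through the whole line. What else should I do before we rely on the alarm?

Replace the brass strainer with a 0.45 µm polyethersulfone filter in a plastic holder, and change filters as often as pond fouling requires. Brass releases copper. Direct nitrite assays tolerate Cu(II), but thiols and chloride in pond water could stabilise Cu(I), which appears to consume the diazonium intermediate before colour develops. Your alarm could then stay silent as nitrite climbs. Clean salt water lacks those thiols, so your standards do not settle the question.

Evidence for nitrite-only systems is thin, so check your own before ever reusing the brass.

1. Collect fresh pond water covering your salinity range, adding nitrite if there is too little to measure.
2. Measure replicate portions through brass and plastic intakes after twenty minutes of standing.
3. Work out percentage bias as 100 × (brass/plastic − 1). A drop exceeding replicate variation rules out the brass.
4. Repeat with nitrite in artificial seawater plus 8 mg/L glutathione.

Once running, verify the analyser against hand samples taken at the same moment, well clear of the intake.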